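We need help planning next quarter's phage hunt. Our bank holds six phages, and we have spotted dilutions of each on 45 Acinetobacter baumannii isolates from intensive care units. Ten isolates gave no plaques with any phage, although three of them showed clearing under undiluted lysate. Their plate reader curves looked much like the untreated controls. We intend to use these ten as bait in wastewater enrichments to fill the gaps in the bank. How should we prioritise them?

Spend the first week finding out which of the ten are real gaps. A. baumannii can support phage replication in broth without yielding plaques. Your curves do not independently establish resistance, because phage can also multiply while the culture grows normally. All 60 pairs remain open.

1. For each phage, pick an indicator that gives clean, countable plaques, either from the other 35 isolates or from available capsule-deficient mutants. Everything depends on this, since you cannot interpret an empty titration without it.

2. Inoculate triplicate 6 ml LB cultures for every pair at 1:100 from overnights, and supply about 10^4 PFU/ml of phage.

3. Add a known-host culture and a cell-free tube for each phage, plus a phage-free culture of each isolate. These check viability, carryover, and interference from prophages or inhibitors, respectively.

4. Keep them shaking at 37°C for three days, passing 1:100 into new broth daily. Withdraw a sample ahead of each passage and at the end, filter it, and titre it on the indicator.

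5. Calculate the most that dilution alone could leave: 10^4/100^2, or 1 PFU/ml, after two passages. A 5 µl spot detects 200 PFU/ml. Sustained detectable titres well over carryover, with clean controls, mean the phage replicates in liquid. Loss of a phage that prospers on its known host means no infection was detected.

6. Retest any delayed or single-replicate rise using the original stock, in case you selected a mutant. Store these results separately from the spot scores.

Now rank the bait. Isolates on which nothing replicates come first. Those that support replication without suppression come next if the bank is intended for therapy, because replication alone does not make a useful treatment. Judge suppression from OD600 with and without phage at a multiplicity of infection of 1, inspecting the wells and discarding readings once clumps form, at around ten hours.

There is too little evidence to predict how many isolates will change category, so let your own results set the budget.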